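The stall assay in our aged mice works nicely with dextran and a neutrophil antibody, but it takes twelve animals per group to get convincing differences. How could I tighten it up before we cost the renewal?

I'd look at the antibody first. If it's anti-Ly6G, it can release stalls within minutes and so shrink the difference you're measuring, since controls have fewer stalls to lose. In amyloid mice, even a labelling dose near 0.1 mg/kg may do this, probably by weakening neutrophil adhesion. The evidence at that dose is mixed and may not carry over to ageing alone, so check in your own mice.

1. Count stalls before giving the antibody, as stationary shadows in the plasma. In three or four mice per group, image the same volumes with dextran alone, then 30 to 60 minutes after your usual dose, with an isotype control in separate mice. Seeing some labelled cells still stuck doesn't rule out release of others. If stalls fall, use rhodamine 6G plus Hoechst to identify leukocytes, and keep the antibody for the end of the final session.

2. Score more capillaries. At a 1% stall rate, 500 segments yield only five events, so counting noise alone is about 45%. With 2,500 segments it falls to 20%, and extra stacks cost much less than aged mice.

3. Watch for longer. Repeating a small volume for ten minutes gives stall frequency and duration, either of which may separate the groups better than a snapshot. Choose one primary outcome in advance.

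4. Standardise the physiology. Hold temperature at 37°C, match breathing rate and time under anaesthesia, and allow at least three weeks after window surgery. Awake imaging removes anaesthetic variability, but adds training time and motion.

5. Tighten the analysis. Score blind with a fixed definition, such as no cell movement for five seconds. Fit stalled and total counts with a binomial mixed model, with mouse as a random effect. For treatments, use each animal as its own baseline.

Your existing data will tell you where to spend the effort. Split each mouse's stacks into two halves and compare the stall rates. Poor agreement means more imaging will help, while close agreement means the variation lies between animals or sessions.

A 25% larger effect at the same variance would take you from twelve per group to about eight. Until a pilot supports that, cost for twelve plus roughly 20% for deaths and failed windows.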